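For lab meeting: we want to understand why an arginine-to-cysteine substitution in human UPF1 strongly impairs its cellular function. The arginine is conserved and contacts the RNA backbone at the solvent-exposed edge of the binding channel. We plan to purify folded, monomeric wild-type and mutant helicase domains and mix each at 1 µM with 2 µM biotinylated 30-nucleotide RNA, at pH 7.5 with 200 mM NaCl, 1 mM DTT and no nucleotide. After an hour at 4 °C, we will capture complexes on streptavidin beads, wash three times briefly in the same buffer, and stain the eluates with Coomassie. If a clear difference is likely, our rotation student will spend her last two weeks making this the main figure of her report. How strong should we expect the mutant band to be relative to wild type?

It is tempting to predict a faint mutant band, because the arginine is conserved, touches RNA and matters in cells. However, UPF1 grips RNA through many contacts along its channel. A salt bridge at the solvent-exposed edge, partly screened by 200 mM NaCl, probably supplies only a small part of the binding energy. Conservation and a strong cellular defect could equally reflect a role in translocation or in coupling ATP hydrolysis to movement, neither of which is tested without nucleotide.

The concentrations also work against seeing a difference. Nucleotide-free UPF1 helicase domain binds RNA tightly, and free RNA cannot fall below 2 − 1 = 1 µM for one-to-one binding. With an illustrative dissociation constant of 0.05 µM, at least 1/(1 + 0.05) = 95% of wild type would be bound. A threefold weakening would leave at least 1/(1 + 0.15) = 87% bound, and a tenfold weakening at least 1/(1 + 0.5) = 67%. Coomassie staining would struggle to distinguish the smaller change from variation in bead recovery.

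Washing is the most credible route to a larger difference, since a faster-dissociating mutant could be lost once free RNA is removed. That remains possible, but brief washes and rebinding to densely packed RNA on the beads should limit it. Misfolding and aggregation are excluded by using folded, monomeric protein, and DTT should keep the new cysteine reduced. Limited bead capacity would reduce both bands together.

The mutant band should therefore be about as strong as wild type, plausibly 70 to 100% of its intensity, though pull-downs of mutants lacking a single backbone contact have given mixed results across labs. As a judgement, the chance of a clear loss is only about one in five. Similar bands would neither establish normal affinity nor explain the cellular defect, so this pull-down should not be planned as the main figure. The student's two weeks would be better spent comparing ATP-dependent unwinding by the two proteins at saturating binding, which has a better, though still uncertain, chance of revealing the defect.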